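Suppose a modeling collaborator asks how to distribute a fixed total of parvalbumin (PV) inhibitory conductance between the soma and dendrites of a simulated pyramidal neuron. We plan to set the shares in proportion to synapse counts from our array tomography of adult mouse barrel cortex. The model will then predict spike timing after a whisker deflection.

The usual first move is to export gephyrin-paired boutons, which would give the model too little somatic inhibition.

1. Turn off that filter, because it discards a fifth to a third of somatic PV synapses versus about a tenth on dendrites.
2. Require PV boutons with GAD, VGAT and synapsin on at least two serial sections and adjoining GABA-A receptor α1 on one, because contact alone proves little.
3. Check both postsynaptic markers' misses by compartment, because α1 could also be uneven.
4. Send the receptor-confirmed shares, so that synapses with poor gephyrin labeling contribute.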